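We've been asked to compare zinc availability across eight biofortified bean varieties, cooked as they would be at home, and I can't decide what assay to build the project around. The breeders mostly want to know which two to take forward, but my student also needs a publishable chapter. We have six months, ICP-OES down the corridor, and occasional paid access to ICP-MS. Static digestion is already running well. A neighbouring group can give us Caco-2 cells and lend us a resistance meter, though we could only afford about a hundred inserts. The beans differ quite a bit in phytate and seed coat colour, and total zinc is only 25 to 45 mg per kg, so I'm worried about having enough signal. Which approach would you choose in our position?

I'd rank all eight by dialysable zinc after static digestion, then test Caco-2 uptake of a stable isotope in a shortlist. Dialysis suits your ICP-OES, whereas unlabelled uptake would be hard to see above the cells' own zinc.

1. In months one and two, cook three independent batches per variety and measure total zinc, phytate and polyphenols. Phytate to zinc molar ratios above about 15 suggest poor absorption.
2. Digest about 5 g of cooked beans with roughly 10 kDa dialysis tubing in the intestinal phase. Use acid-washed vessels and enzyme blanks, since pancreatin contributes zinc, and check early that samples clear the blank.
3. In months three to five, take the best three and the worst onto cells. Equilibrate digests with zinc-67 or zinc-70, apply the dialysates for two to three hours, wash with EDTA and batch the lysates for ICP-MS. Ordinary plates suffice for uptake. Run three passages and normalise to protein.
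4. Keep month six for writing.

Choose the two winners on dialysable zinc per cooked serving, using uptake to break ties. Inserts are only worth buying if you want transport data for those finalists.

If isotope costs are prohibitive, dialysis with phytase treatment and dehulling still makes a good chapter, separating phytate from seed coat effects.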